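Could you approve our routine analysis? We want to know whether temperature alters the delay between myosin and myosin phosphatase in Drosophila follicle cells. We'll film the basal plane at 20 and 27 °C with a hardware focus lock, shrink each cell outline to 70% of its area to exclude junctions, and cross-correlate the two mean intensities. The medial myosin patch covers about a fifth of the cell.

Most people would ask about thermal focus drift, but your lock takes care of that. I'd look instead at the mask, which lumps a responsive area together with a larger one that needn't follow it. Such sums understate the response, and blur any difference between conditions. In mice with Fabry disease, for instance, therapy clears some forms of a stored kidney lipid and barely touches others, so the total makes unequal treatments look alike.

Your patch corresponds to the clearable lipid, but the rest of your mask does more harm than an inert background, because it loses signal as the patch gains. If the patch draws evenly on the remaining surface, your proportions preserve only about a tenth of the local amplitude. You could end up comparing delays fitted to noise.

Change the analysis first. Phosphatase here redistributes toward myosin during a pulse with almost no change in its basal total, and trimming junctions won't recover that. Centre a small square on the time-averaged myosin patch and hold it fixed relative to the cell. No best size is established, so try several in a few cells, take the smallest giving a stable delay, and use that rule at both temperatures. Calculate delays from the square, and plot the full-cell mean alongside to distinguish redistribution from net recruitment.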